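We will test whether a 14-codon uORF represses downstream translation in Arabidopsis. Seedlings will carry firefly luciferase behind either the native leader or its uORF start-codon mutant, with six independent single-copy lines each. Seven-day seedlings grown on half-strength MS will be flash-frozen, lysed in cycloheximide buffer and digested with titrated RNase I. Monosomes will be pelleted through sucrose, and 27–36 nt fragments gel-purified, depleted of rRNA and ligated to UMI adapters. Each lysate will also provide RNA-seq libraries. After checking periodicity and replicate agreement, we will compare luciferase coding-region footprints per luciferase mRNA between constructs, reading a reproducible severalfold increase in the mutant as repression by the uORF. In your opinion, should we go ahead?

I am asking what could raise luciferase footprints per transcript severalfold in the mutant without any relief of repression. The first candidate is RNA stability, because a translated uORF can trigger nonsense-mediated decay. However, RNA-seq from the same lysate accounts for changes in abundance. Insertion effects are also unconvincing, since they mainly alter transcription and are spread across six independent single-copy lines per construct.

Cycloheximide can distort ribosome density near start codons and within leaders, even when periodicity looks good. That would matter if the conclusion rested on uORF occupancy. Here the tissue is frozen before meeting the drug, and the measurement covers roughly 550 codons of identical luciferase sequence, so local distortions are unlikely to create a severalfold difference. Ligation and nuclease biases should largely cancel for the same reason, and UMIs handle amplification duplicates.

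Next I consider what the preparation discards, since library checks cannot reveal that. The 27–36 nt window captures the main Arabidopsis footprints, at roughly 28–30 nt, but loses short footprints and those from collided ribosomes. This could hide stalling on the uORF, but you are not claiming a stalling mechanism. To mislead your comparison, the discarded fraction would have to differ greatly across the same luciferase sequence. If heavier loading caused more collisions in the mutant, that would tend to understate the increase.

Finally, the mutation could alter leader structure independently of uORF translation. I cannot exclude that absolutely, but nothing stated suggests it, and loss of upstream initiation is a much more plausible explanation for a large effect from changing a start codon.

I would go ahead as planned. I am fairly confident that the remaining risks are small, and that a reproducible severalfold increase would support repression by the uORF in these seedlings under these growth conditions.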